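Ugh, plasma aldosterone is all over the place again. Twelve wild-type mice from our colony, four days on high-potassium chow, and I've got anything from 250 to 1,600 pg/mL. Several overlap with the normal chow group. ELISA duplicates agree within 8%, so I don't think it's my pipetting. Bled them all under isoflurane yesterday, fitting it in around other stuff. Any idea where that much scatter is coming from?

Fitting the bleeds around other work is my main suspect.

1. Sampling time matters because aldosterone follows both the clock and the last potassium meal. Bleed within a fixed one to two hour window, alternating groups.
2. Handling and isoflurane raise ACTH and renin within minutes. Keep waiting cages elsewhere, standardize anesthesia, and sample within three minutes of touching the cage.
3. Intake may have varied, so check body weights, food consumption and water access.
4. If you mixed sexes, analyze them separately, as females often run higher.

Plot yesterday's values against bleed time, order within cage and sex, then measure corticosterone in leftover plasma. If it tracks aldosterone, stress or timing is likely. If scatter persists with standardized bleeds, try 24-hour urinary aldosterone.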